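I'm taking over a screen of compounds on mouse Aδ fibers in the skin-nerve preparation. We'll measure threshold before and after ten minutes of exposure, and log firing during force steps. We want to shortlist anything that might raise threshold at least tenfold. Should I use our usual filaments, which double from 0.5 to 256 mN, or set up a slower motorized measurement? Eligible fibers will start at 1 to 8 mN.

I'd be discarding compounds on a negative reading from a stepped scale. Such scales hide changes that fit between adjacent levels. With filaments, a 50% rise can leave the median where it was, so that reduced firing passes for a purely suprathreshold effect.

Could the change I'm seeking hide like that? Three doublings make only eightfold, so a tenfold rise must move a fiber at least three filaments, wherever it starts within its interval. The set also extends well beyond ten times our highest starting threshold. Rounding cannot erase an effect that large, and smaller effects aren't what this screen is for.

The motorized measurement would cost time for resolution I don't need. I'll use the filaments in the ordinary way and shortlist compounds that raise threshold by three or more positions.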